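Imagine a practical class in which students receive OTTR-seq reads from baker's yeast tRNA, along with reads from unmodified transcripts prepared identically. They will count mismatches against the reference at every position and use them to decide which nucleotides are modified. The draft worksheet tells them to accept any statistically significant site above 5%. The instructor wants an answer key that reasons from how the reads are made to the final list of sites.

Begin with the enzyme. Reverse transcriptase sometimes inserts the wrong nucleotide opposite a modified base, so a position with k mismatches among n reads has an informative rate, k/n. Unmodified positions also yield mismatches, and a call must therefore stand out from background.

One cutoff serves all four bases only if it clears all four backgrounds. In archaeal tRNA read by OTTR-seq, G and C positions with no known modification run higher than A and U, probably through error inherent to those bases, and they often exceed 5%. Students must find out whether their yeast libraries follow suit.

It follows that each base needs its own comparison. Have students take mature tRNA reads, sort positions by reference base, and find each group's 75th-percentile rate. They then test each site against that value with a beta model and correct for multiple testing.

Next consider depth. As n grows, uncertainty in the rate shrinks, until any site consistently above its threshold is significant, modified or not. The test alone therefore cannot remove high-background sites, and the minimum rate has to do that work.

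The unmodified transcripts show where to put that minimum. For each base, students divide the number of well-covered control positions that are significant and above 5% by the number examined. Backgrounds all well under 5% justify the draft rule. A clear surplus of passes at G or C calls for a higher cutoff there, with 10% a sensible opening choice.

Finally, a modification that hardly disturbs copying, such as pseudouridine, gives little signal, so an uncalled position may still be modified.

Rewrite the worksheet to put the control tally before any calling. If G and C both run high, have the key award high confidence at adjusted p below 0.05 with rates above 10% for G/C or 5% for A/U, and list the other significant sites as candidates.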